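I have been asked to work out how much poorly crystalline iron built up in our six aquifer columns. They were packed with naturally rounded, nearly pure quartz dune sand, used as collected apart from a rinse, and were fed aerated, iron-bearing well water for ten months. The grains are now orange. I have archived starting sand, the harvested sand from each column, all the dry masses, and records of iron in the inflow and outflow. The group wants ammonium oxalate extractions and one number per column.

The natural calculation is final minus initial, so I should ask whether the starting sand is a fair background. That assumption fails with freshly crushed silicate rock. There, new faces, cracks and fines probably dissolve in the extractant, and months of leaching remove that contribution. The background shrinks while precipitates grow, and the subtraction can even come out negative.

My material is rounded dune quartz that never went through a crusher. It has no freshly broken iron-bearing minerals or glass, and any small natural oxide coating should persist in aerated water that is depositing iron. The archived sand is a sound baseline, so I will do the ordinary subtraction.

1. I will mix each column's sand thoroughly, because iron probably collected near the inlet, and take replicate subsamples. Separate portions will give me moisture contents.

2. I will extract archived and harvested sand in one batch of acid ammonium oxalate, in the dark, with the same shaking time and solid-to-liquid ratio. Reagent blanks will run alongside.

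3. I will calculate moles of iron as (extract molarity − blank molarity) × extract volume in litres × column dry mass / subsample dry mass.

4. I will subtract the initial pool from each final pool and carry through the uncertainty of both.

5. I will compare each gain with cumulative iron in minus iron out. The gain should not exceed that amount beyond measurement error. It could be smaller if some iron settled in the tubing or formed crystalline oxides that oxalate dissolves poorly.

I will report the six differences, with their mean and spread, as accumulated oxalate-extractable iron, the usual operational estimate of poorly crystalline iron. There is no need for another set of columns to establish the background.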